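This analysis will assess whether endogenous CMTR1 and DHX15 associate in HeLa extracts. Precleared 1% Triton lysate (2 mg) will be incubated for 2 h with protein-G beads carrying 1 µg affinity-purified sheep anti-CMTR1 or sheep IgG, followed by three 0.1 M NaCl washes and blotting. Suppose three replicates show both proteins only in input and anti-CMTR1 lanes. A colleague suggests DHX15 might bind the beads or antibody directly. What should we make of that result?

I'll start with what the control lane shares with the real one. It has the same protein-G beads, the same amount of sheep antibody, the same precleared lysate and the same washes. A 0.1 M NaCl wash is gentle, so a sticky protein could survive it, but DHX15 sticking to the beads or to sheep IgG in general would then appear in both lanes. To explain the result, that background would have to be nearly as strong as the anti-CMTR1 signal, and it is undetectable three times over.

The colleague's suggestion has a narrower form that IgG cannot test, which is that the anti-CMTR1 binding sites themselves recognise DHX15. That would need a shared epitope, exposed on native DHX15, or a contaminating antibody that survived affinity purification. These are unrelated proteins, a cap methyltransferase and a helicase, and I have no particular reason to expect either problem. It is possible, but much less likely than the antibody capturing its target along with a partner.

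I also wonder whether RNA could bridge them, since both act on RNA and no nuclease is included. However, CMTR1 carries a G-patch, the kind of motif through which DHX15 binds its cofactors, so a protein contact is very plausible. Bridging would in any case change how they associate, whereas the question here is only whether they do.

I would therefore take the result as good evidence that endogenous CMTR1 and DHX15 associate in HeLa extracts. Binding to the beads or to generic IgG is already answered by the control, and specific cross-reactivity is a remote alternative that precipitation from CMTR1-depleted cells could settle if needed. I would report co-immunoprecipitation, keeping any claim of direct binding for an experiment with purified proteins.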